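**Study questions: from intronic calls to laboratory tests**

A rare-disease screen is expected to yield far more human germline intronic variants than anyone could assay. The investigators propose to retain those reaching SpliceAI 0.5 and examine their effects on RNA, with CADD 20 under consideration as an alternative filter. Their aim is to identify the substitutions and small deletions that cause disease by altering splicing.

**1. What will either filter miss?**

Each discards about nine in ten known pathogenic branchpoint variants. Relaxing the threshold cannot be counted on to recover them all, because a severely disruptive variant can have a SpliceAI score of zero.

**2. How should the investigators recover them?**

They should select by overlap with mapped branchpoints, which captures over four in five pathogenic variants attributed to these sites. They run BPHunter on a quality-checked GRCh37 or GRCh38 VCF that has not been filtered by score. They keep changes at positions −2 to 0 of branchpoints lying 3–100 nucleotides upstream of acceptors.

**3. Which candidates should reach the bench?**

Among BPHunter scores of at least 3 out of 10, whole-motif deletions and changes at 0 or −2 lead. Sole branchpoints, or the first or second of at most three, are preferred. Limited RNA-seq evidence suggests that many candidates splice normally, so the investigators should assay the highest ranked for exon skipping and intron retention against controls, using exon trapping or patient RNA.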